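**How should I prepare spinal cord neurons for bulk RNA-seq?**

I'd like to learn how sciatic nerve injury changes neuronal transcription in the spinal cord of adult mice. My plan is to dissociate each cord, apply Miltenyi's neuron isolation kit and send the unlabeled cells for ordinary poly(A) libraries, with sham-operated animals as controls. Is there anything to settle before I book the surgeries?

**Best answer**

Find out what those unlabeled cells are. With adult brain, or brain and cord combined, the kit can leave plenty of endothelium or oligodendrocytes, although brain preparations can also reach 90% neurons. Outcomes vary between labs, and cord alone needs its own pilot. If carryover differs between injured and sham mice, it will look like gene regulation.

1. Dissociate a spare cord, save some unsorted suspension and put the rest through the kit. Count the collected cells and quantify their RNA.
2. Run RT-qPCR on both samples for Map2 (neurons), Olig2 (oligodendrocytes), Cldn5 and Pecam1 (endothelium), Kcnj8 (pericytes), and Aif1 and Gfap (other glia).
3. Subtract the Map2 Ct from each other marker's Ct. Every difference should be much larger after sorting, with each added cycle representing about a halving. This measures enrichment and won't give you a percentage of neurons.
4. If Olig2 stays high, remove oligodendrocytes with anti-O4 MicroBeads before adding the cocktail. Expect around 15 percentage points more purity in badly contaminated brain plus cord, with some contaminants left. Repeat the markers to see the gain in cord alone.
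5. If endothelial markers stay high, try CD31 MicroBeads, whose benefit isn't well quantified. Suspend the cells in 80 µL of ice-cold DPBS with calcium, magnesium and 0.5% BSA. Give them 20 µL of cocktail for 5 minutes, then 20 µL of anti-biotin beads plus 10 µL of CD31 beads for 12 minutes, all at 2–8°C. Make up to 500 µL, load a rinsed LS column in the magnet, and collect the effluent with two 1 mL washes. Compare markers and recovery against a portion without CD31 beads.

Use the kit alone if the pilot is clean, and otherwise include the additions that clean it up. Then order standard libraries if every cord will supply about 100 ng of good RNA or more, or one low-input method for all animals if any will fall short.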